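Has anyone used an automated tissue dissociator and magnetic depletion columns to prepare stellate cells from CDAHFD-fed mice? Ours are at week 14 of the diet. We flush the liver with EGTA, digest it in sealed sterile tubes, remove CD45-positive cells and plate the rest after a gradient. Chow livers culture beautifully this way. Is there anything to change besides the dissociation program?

Yes, add antibiotics throughout. Sealed tubes cannot exclude bacteria already inside the tissue, and CDAHFD livers probably acquire them from the intestine. Use penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL in everything after the flush, including column buffer, and plate with antibiotics. This may not sterilize the preparation, so check a trial run daily against identically treated chow cells and buffer alone. Also check that your program spares the fragile, green-autofluorescent cells full of droplets. They are probably stellate cells, even in fibrotic liver.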